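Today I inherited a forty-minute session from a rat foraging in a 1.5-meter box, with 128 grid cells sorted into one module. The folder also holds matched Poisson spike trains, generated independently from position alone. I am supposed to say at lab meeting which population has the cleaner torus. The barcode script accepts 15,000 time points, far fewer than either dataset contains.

My instinct is to draw randomly, but that would wash out the recorded torus and help the Poisson one. Taking the most active vectors would favor the rat instead. I therefore need both selections on both datasets, each with 15,000 movement vectors and identical processing.

I'll also run both on a control, multiplying all simulated rates by a common rectified cosine sum, averaging one, at our spike spectrum's peak frequencies. It should track the recording. My slide will show all six results, and any reversal belongs in the headline.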